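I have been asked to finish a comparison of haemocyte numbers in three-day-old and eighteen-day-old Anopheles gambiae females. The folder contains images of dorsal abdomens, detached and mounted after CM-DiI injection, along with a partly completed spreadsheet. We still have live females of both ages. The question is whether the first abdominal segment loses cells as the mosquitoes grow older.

These images come from labelling a living mosquito and then severing its abdomen right next to the flight muscles. While the animal is whole, CM-DiI is selective for haemocytes. Once muscle fibres tear, they take it up too, and their glow covers nearby cells. The spreadsheet therefore probably understates segment one, and an apparent age effect could partly reflect how the muscle tore. I have no correction factor to rescue it.

I will start again with the remaining females and count them uncut. After injection and 20 minutes at 27°C, each will be chilled and restrained back upward, with its wings aside and no pressure on its thorax. I will count straight through the dorsal cuticle, using identical segment boundaries for both ages.

This can still miss cells that lie deep or under dark cuticle. Since pigmentation and autofluorescence may change with age, I must check visibility in each group before interpreting a difference. Finally, I will dissect and recount some of these females to see how much our old preparation concealed.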